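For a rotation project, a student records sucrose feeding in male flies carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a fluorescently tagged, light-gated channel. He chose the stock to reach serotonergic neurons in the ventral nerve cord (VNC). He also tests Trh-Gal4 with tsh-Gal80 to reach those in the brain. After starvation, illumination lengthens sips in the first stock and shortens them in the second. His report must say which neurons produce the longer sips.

Attribute the longer sips jointly to VNC cells and a few brain cells in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters, until these groups are tested apart.

Question 1. Why include brain cells when the stock was chosen for the VNC?

Answer. The flip-out can leave SEL and PLP neurons expressing the channel. Judging by position alone, the SEL cells are sugar-responsive, which makes them credible candidates in a sucrose assay. He should stain several flies of his experimental genotype for the tag and serotonin, then count labeled cells in both clusters.

Question 2. Don't the opposite effects establish a VNC origin?

Answer. They do not. A small subset of brain neurons can act oppositely to the whole brain population. The two stocks may also share brain cells, so they cannot be treated as complementary halves.

Question 3. What would locate the effect?

Answer. Selective SEL activation would test whether those cells suffice, which remains a hypothesis. Crediting the VNC requires eliminating brain expression, confirming its absence by imaging, and still obtaining longer sips.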